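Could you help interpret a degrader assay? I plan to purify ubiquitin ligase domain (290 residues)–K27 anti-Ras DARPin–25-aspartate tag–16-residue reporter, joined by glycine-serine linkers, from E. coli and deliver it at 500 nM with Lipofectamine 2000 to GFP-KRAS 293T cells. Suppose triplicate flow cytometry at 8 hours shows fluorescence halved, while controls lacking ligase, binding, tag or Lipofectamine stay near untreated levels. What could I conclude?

With K27 between a ligase domain and 25 aspartates, it is reasonable to ask whether it can still reach Ras. DARPins are rigid and bind through a face along their repeats, so they generally tolerate fusions at both ends, especially with flexible linkers. Any obstruction would also weaken the effect, and could not create it. Halving the signal, when the non-binding control does nothing, shows that enough recognition survives.

Lipofectamine complexes could also dim cells through stress. However, your ligase-free and non-binding controls carry the same anionic tag and should form similar complexes, yet they stay near baseline. That leaves little room for toxicity to explain a 50% fall. The ligase-free control also shows that binding alone does not dim the reporter.

You could conclude that the protein reaches the cytosol in active form and removes about half the GFP-KRAS signal within eight hours at 500 nM, in a way that requires the ligase, Ras binding, the tag and the lipid. Targeted ubiquitin-mediated degradation is much the likeliest explanation. Your histograms will show whether most cells lost half their reporter or about half lost nearly all of it, and rescue with a proteasome inhibitor would confirm the route.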